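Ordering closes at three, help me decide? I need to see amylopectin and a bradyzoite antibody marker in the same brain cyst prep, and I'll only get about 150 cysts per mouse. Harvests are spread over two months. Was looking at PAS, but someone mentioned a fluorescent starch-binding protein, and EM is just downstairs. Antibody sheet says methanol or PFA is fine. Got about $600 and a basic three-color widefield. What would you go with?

Go with PAS plus immunofluorescence. It's cheap and fluoresces in your red channel. The binding protein needs more validation, and EM would sample too few cysts.

- Order PFA, periodic acid, Schiff's reagent, alpha-amylase, adhesive slides and an Alexa Fluor 488 secondary, which should fit your budget. Avoid far-red, where PAS bleeds through.
- Spot each harvest onto small marked areas to limit losses, fix in 4% PFA for 30 minutes, and store in PBS at 4 °C. Amylopectin is water-insoluble, and fixing and storing cysts in methanol can dim their PAS fluorescence. Two months' storage is unproven, so compare short and long storage on one prep. Stain in batches with groups balanced.
- Put PAS and antibody on separate slides from each prep, since periodic acid damages many epitopes. Include an amylase control, because the cyst wall is also PAS-positive.

For both signals in one cyst, pilot both staining orders on spares alongside single stains. If neither order works, image the antibody first, then do PAS and relocate the same cysts.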